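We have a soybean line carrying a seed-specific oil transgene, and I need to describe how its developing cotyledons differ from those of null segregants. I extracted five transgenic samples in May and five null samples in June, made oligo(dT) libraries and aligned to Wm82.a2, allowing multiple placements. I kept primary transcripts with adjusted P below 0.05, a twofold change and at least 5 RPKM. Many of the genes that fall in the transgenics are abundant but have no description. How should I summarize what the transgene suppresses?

Abundant, undescribed genes falling together in Wm82.a2 suggest ribosomal DNA, especially when the genotypes were extracted separately. That annotation gives gene identifiers to dozens of rDNA segments, which collect whatever rRNA survives oligo(dT) selection. Less carryover in May would lower them all at once. Your thresholds would accept that consistent difference, and choosing primary transcripts would not help because each has its own locus. Such a block can supply a quarter to a third of a downward list.

Start by identifying them from sequence. Align the transcripts to nuclear and organellar rRNAs, taking roughly 90% identity across 100 bases as a starting threshold and reviewing near misses. Then count the higher and lower genes both including and excluding those matches. Do this before calculating any functional percentages.

Next, return to the reads. Count each read once and divide rRNA matches by the library total to obtain f. Display f by genotype and extraction date. After normalization to mRNA, the block's fold change should approximate f/(1−f) in transgenics divided by f/(1−f) in nulls.

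Now repeat normalization and testing without the flagged models, using one entry per locus. Sharing multimapped reads fractionally is unlikely to be enough, because the rRNA difference remains. Use RPKM = 10^9 × count / (length in bases × mapped non-rRNA reads), and require a mean of 5 in whichever genotype is higher. Leave ribosomal protein genes in, under their own heading, as their mRNAs can behave quite differently. Recheck any remaining hit that rises and falls with f among plants of one genotype.

Summarize functions from this revised list. The evidence for this procedure is narrow, and your two sets of totals will show how much it matters here. Genotype remains confounded with month, so claiming a real reduction in rRNA would require an independent assay of unselected RNA, extracted side by side.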